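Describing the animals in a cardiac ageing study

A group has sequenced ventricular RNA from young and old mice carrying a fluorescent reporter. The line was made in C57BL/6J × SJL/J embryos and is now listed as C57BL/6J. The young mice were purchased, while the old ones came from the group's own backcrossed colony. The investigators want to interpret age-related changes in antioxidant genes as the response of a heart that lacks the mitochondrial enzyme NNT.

A report written from the strain name could call these hearts NNT-deficient when many, or all, make the enzyme. It could also mistake a genetic difference for ageing. C57BL/6J has a deletion in Nnt, but SJL/J does not, and intact alleles can persist in lines of mixed origin. This applies even to K18-hACE2 mice sourced from Jackson, and backcrossing in-house does not guarantee uniformity.

Establish the genotype of every animal, unless both its parents are verified homozygotes.

1. Take exons 2 and 9 from a full-length Nnt transcript. Exon 2 survives the deletion and exon 9 does not. Because numbering varies, check that your second target lies inside the deletion.
2. Search each mouse's raw reads for exact 31-base matches to each exon, for example with BBDuk. Count a pair once if either mate matches. Gene-level counts cannot substitute, since the deleted allele is transcribed and the standard reference is itself C57BL/6J.
3. Call an intact allele present when both exons are well supported. Ample exon 2 without exon 9 indicates homozygous deletion. Sparse reads for both leave the genotype unknown.
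4. Test each zero by calculating the expected exon 9 count: the animal's exon 2 count × the exon 9 to exon 2 ratio in similarly prepared carriers × 0.5. The last factor allows for heterozygosity. Accept the zero only if the result is comfortably above five.
5. Settle borderline calls and zygosity with PCR that distinguishes both alleles.

Record the calls separately from supplier and pedigree, and tabulate them against age and source. Fit genotype as a covariate if it varies independently. If it tracks age, report the confounding.

Only homozygous deletion hearts should be described as lacking full-length NNT. An intact allele excludes pure C57BL/6J without identifying the other strain, while the deletion does not establish purity.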